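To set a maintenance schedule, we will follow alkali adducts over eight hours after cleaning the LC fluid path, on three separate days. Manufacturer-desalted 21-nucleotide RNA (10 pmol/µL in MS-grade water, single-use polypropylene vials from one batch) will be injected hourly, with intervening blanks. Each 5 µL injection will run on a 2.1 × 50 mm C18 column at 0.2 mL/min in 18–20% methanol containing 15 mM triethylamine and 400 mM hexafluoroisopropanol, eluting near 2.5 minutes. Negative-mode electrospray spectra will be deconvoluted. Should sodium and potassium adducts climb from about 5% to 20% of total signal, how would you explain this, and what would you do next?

The rise would most likely reflect sodium and potassium building up again in the LC system after cleaning. Trace ions from reagents, glass reservoirs and wetted surfaces accumulate along the fluid path and exchange onto the RNA's phosphate backbone. I would next add a short acidic wash and use the time course to set its frequency.

Could residual salt in the RNA be responsible instead? It would have to increase through the day and reach the source with the RNA. Each injection contains the same amount of desalted material from identical polypropylene vials, so its contribution should be steady. The column's void time is also roughly half a minute, so free salt leaves well before the RNA at 2.5 minutes, while excess triethylammonium displaces most bound metal. Sample salt might contribute to the starting 5%, but it cannot reasonably explain a fourfold climb that resets with cleaning on three separate days.

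For maintenance, prepare fresh mobile phase daily from low-metal reagents in compatible plastic bottles. Flush with about 0.1% formic acid in water and methanol, diverted to waste, then re-equilibrate fully and confirm that adducts return to about 5%. Schedule the wash before the earliest time that any day's curve crosses your acceptance limit. With a 10% limit and a roughly linear rise, crossing would occur just before three hours, so washing every two hours would be a sensible starting schedule.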